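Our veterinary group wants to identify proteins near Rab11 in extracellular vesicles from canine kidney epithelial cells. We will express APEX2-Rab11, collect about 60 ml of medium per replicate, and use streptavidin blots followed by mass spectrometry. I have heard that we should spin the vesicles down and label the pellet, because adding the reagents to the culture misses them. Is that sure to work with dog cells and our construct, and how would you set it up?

No, it is not certain, but it is the right starting plan. In human HEK293 cells overexpressing APEX2-GABARAP, treating the dish labels the cells and leaves the vesicles with no detectable biotinylation. Labelling a polymer-precipitated pellet gives a visible streptavidin signal. Your cells and fusion lie outside that evidence, so do not rely on dish labelling or take a strong cell lane as proof of vesicle labelling.

Vesicle size and dilution could explain the failure, as could loss of reagents or radicals to cells, serum or medium. A pellet helps either way, because the vesicles end up concentrated and away from the cells and most of the liquid.

1. Grow the transfected cells for 48 h in medium with exosome-depleted serum, and remove the medium before any labelling.
2. Centrifuge it for 10 min at 300 × g and for 20 min at 2,000 × g, keeping the supernatant.
3. Take each 60 ml down to 6 ml in a centrifugal concentrator at 2,500 × g and 12 °C. Precipitate with a polymer reagent as its manufacturer directs, preparing matched control pellets.
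4. Cover the intact pellet with 500 µM biotin-phenol for 30 min, add H2O2 to 1 mM for 1 min, and quench gently. These are starting conditions. Withhold peroxide from one pellet, and label the cells on their own.
5. Make RIPA lysates and blot with streptavidin-HRP. Probe for APEX2-Rab11, Alix and CD81, plus calnexin for cellular contamination.
6. For proteomics, compare streptavidin eluate with flow-through, and process an unlabelled pellet to account for naturally biotinylated proteins. Non-vesicular material precipitates too, so capture alone does not place a protein inside a vesicle.

Blot one replicate first, loading labelled and no-peroxide pellets equally. Should they look alike, check that the pellet contains the fusion and that the same reagents label your cells. The result to look for is extra signal with peroxide, and once you see it, send the pellet-labelled replicates for mass spectrometry.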